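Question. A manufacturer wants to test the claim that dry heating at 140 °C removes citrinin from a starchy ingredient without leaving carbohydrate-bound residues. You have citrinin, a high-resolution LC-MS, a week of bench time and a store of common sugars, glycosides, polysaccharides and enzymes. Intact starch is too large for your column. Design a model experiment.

Model answer. An unmanageably large reactant invites the use of a smaller look-alike. But a claim of absence is only as good as the model's ability to make the thing sought, and structural resemblance doesn't guarantee that. The customary choice, methyl glucoside, degrades citrinin while producing almost no identifiable conjugates, by an unknown route. It would appear to confirm the manufacturer's claim whether or not it was true.

Therefore use actual starch, and reduce its size after the reaction. Dry 200 µg citrinin onto 100 mg, heat for 60 minutes at 140 °C, and digest in 2 mL water with 100 µL heat-stable α-amylase for 30 minutes at 95 °C. Compare with each component heated separately. As very little intact ester is seen, test the claim on the ions formed by losing both water and CO₂, m/z 369.154 and 531.207.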